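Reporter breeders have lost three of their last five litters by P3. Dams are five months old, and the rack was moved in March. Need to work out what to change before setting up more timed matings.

My best bet is disturbance at the new rack position, provided the losses began after March. Five-month-old dams aren't too old, and I'd move the breeders somewhere quiet now. Five litters is a small sample, though, so check the cage cards for dates, parity and whether one pair accounts for the losses.

1. If several dams began losing litters after the move, suspect vibration, noise or light. Choose a low shelf away from doors and cage washers, and ask the facility to check the light timer, temperature logs and water supply. Provide a shelter and 8 to 10 g of nesting material, change cages a few days before birth, and leave them unopened until about P5.

2. If losses follow particular dams, suspect poor mothering or lactation. Losing a first litter is common, but replace any female that has lost two. Use breeder chow with around 9 to 11% fat.

3. If older pups were still in the cage, they probably outcompeted or trampled the newborns. Wean before the next birth, or separate pregnant females by about E15.

4. If losses follow a particular cross, check the genotypes. Some knock-in reporters disrupt the host gene, and homozygous RORγt knock-ins, for example, lack lymph nodes and develop thymic lymphomas as adults. Heterozygous males crossed to wild-type females avoid this.

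The quickest clue is to look through the cage wall for milk spots on P0 and P1. Scattered pups with empty stomachs suggest disturbance or failed nursing, whereas fed, nested pups that still die point towards genotype or infection. Refrigerate any carcasses for the vet and take tissue for genotyping.

You needn't hold up the timed matings. Use proven dams, set up roughly twice as many as usual, and mate a couple of CD-1 females a day or two earlier as fosters. If two more litters die despite the changes, or any dam looks unwell, ask the vet to investigate.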